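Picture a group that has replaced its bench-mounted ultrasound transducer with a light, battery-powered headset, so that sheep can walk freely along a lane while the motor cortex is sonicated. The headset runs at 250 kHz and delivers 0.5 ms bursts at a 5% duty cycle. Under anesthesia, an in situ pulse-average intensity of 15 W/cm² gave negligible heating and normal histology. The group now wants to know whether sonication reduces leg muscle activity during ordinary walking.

Find a tolerated intensity for each awake sheep before you collect any data. Give about ten seconds of sonication and watch. If the animal shakes its head or moves suddenly, turn the output down and repeat until it stays undisturbed. Expect to finish near a third of the anesthetized setting, roughly 5 W/cm² in situ, and occasionally near a tenth.

Why wasn't the safety work enough? Temperature and histology tell you about injury, but they cannot tell you what an awake animal notices. Most sheep may react even at this low duty cycle. Nobody knows why, although the scalp does meet the beam before the skull weakens it, and a portable headset doesn't change that.

Write down each animal's final intensity and use it for that animal's off-target control. Randomize those sessions with on-target and no-ultrasound sessions, and film everything. Suppression can remain detectable, so look for a reversible fall of a few percent in the opposite leg's electromyogram that the controls lack. These numbers rest on limited evidence, so check them with your own headset.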